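Prime editing is meant to write a chosen change into DNA, say a stop codon, whose arrival you might score by protein loss. Yet merely directing the editor's nicking enzyme to the gene can lower the protein without any edit. Nobody knows how. A non-targeting guide misses this, so editing is overestimated.

Now take flies choosing between darkness and red light that switches on selected neurons. If they gather in the light, you credit the neurons. But certain control flies, with no neurons targeted, also prefer the light, for unknown reasons. Test against zero, and neutral neurons seem attractive.

In both cases, the means of delivering an intervention has an effect of its own.

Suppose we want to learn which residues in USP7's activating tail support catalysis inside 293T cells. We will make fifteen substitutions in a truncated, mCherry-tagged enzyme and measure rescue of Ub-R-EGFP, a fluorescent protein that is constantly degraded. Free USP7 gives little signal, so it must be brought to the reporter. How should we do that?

Recruitment is our means of delivery, and it could move the readout with no chemistry taking place. Think of an enzyme parked on the reporter as the editor parked on the gene, or the lamp shining on the flies. With the obvious tether, the tight GFP nanobody vhhGFP4, dead USP7 does rescue almost as well as live, and better than nanobody alone, perhaps by physical protection. Essential residues would look dispensable.

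The fly researcher can subtract the control's preference. If we subtract ours, next to nothing is left. We need gentler binding, and how much gentler is something no analogy can tell us. Use vhhGFP4 with the single substitution R35Q, followed by mCherry and the enzyme. Keep E103Q in reserve, but don't combine them, or useful recruitment disappears. Test active, dead and no enzyme at equal mCherry, and build your fifteen mutants on the tether that best separates active from dead while staying bright.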